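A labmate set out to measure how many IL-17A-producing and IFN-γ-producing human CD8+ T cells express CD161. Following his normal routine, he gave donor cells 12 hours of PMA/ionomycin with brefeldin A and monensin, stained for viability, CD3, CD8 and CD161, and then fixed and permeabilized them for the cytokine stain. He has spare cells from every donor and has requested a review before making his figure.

A figure from this run would understate the CD161+ share of both cytokine populations. PMA/ionomycin sharply reduces CD161 at the surface, apparently through internalization, so responding cells can look negative. Their disappearance from the gate need not mean they died. At least part of the signal is recoverable if anti-CD161 is added after permeabilization, which is the essential change for the repeat.

1. Set aside unstimulated cells from each donor and handle them identically.
2. After stimulation, apply the viability dye and surface-stain CD3 and CD8.
3. Fix, permeabilize and block Fc receptors. Clone DX12 has worked with a Foxp3/transcription factor buffer set, while other clones or buffers need validation.
4. Incubate with DX12, anti-IL-17A and anti-IFN-γ together in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in the same buffer and acquire.
6. Draw gates from permeabilized fluorescence-minus-one controls, and inspect a CD161-negative population within the sample for nonspecific binding.
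7. For each cytokine, divide the count of CD161+ cytokine-positive CD8+ T cells by the count of all CD8+ T cells positive for it. Describe this as combined surface and intracellular CD161.

Support for this approach is limited and the size of the undercount is uncertain, so he should run both staining orders on stimulated and unstimulated cells from a few donors. For each order, retention equals the stimulated CD161+ frequency divided by the unstimulated frequency. It should be nearer one with staining after permeabilization. If it remains low, he should examine cell death and shorten the stimulation.

Unstimulated cells should give similar frequencies either way. A lower value after permeabilization suggests epitope damage, and a higher one suggests background or an existing internal pool.

The stain cannot separate internalized CD161 from new protein trapped by the inhibitors. To learn which cells were positive before activation, he must sort before stimulating. He should also keep measuring IL-17A directly, because CD161 is a poor substitute after this treatment.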